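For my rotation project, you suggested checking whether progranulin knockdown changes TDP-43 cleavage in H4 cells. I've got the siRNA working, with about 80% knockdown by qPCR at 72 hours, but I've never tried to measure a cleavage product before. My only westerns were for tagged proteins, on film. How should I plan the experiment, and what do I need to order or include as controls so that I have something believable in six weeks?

Blot for the endogenous 35 and 25 kDa fragments using high-sensitivity ECL and a digital imager, as they're faint. Lyse at 72 hours in SDS buffer with protease inhibitors, including floating cells, then sonicate and run 30 µg on a 12% gel.

- Order anti-TDP-43 (Proteintech 12892-1-AP, C-terminal), progranulin and cleaved PARP antibodies, matching HRP secondaries and a total protein stain.
- Consider adding mouse monoclonal Abcam ab57105 for the basal 35 kDa fragment, which the popular 10782-2-AP can miss. This varies between labs, so test your antibodies on untreated H4 lysate first.
- Include non-targeting siRNA and a second progranulin siRNA, and confirm protein knockdown.
- Use staurosporine (1 µM, 4 hours) as a positive control, with and without 50 µM Z-VAD-FMK to test caspase dependence.

Spend two weeks establishing detection, three on three independent transfections, and keep one spare. Quantify fragments and full-length protein on separate unsaturated exposures. Progranulin's effect on cleavage is unsettled, so a well-controlled negative is believable.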